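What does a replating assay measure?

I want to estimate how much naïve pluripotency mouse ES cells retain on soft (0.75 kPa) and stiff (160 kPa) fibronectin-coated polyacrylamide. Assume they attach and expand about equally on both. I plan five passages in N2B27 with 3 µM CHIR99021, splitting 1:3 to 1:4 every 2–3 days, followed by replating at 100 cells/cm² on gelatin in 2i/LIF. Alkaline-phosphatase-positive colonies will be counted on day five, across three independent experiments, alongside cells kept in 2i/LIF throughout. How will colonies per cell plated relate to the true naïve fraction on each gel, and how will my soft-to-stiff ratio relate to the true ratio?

To be counted, a cell has to survive dissociation, attach to gelatin and grow into an alkaline-phosphatase-positive colony in 2i/LIF. That medium supports naïve cells, while cells that have committed to leaving the state mostly die or fail to form positive colonies. So I can write colonies per cell plated as roughly the naïve fraction multiplied by the cloning efficiency of a naïve cell. That efficiency is well below one. At 100 cells/cm², colonies should be separate enough to count reliably.

I wonder first about density during the five passages. With fixed splits, a survival advantage on one gel would compound, and crowding could change self-renewal through secreted factors. But that needs a sustained difference in net growth, and the cells attach and expand about equally here. Replating counted cells also equalizes the final input, so I don't see density driving the comparison.

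Next I ask whether cloning efficiency could depend on the previous substrate. Rounded and spread cells might tolerate harvesting differently, or compact colonies might leave more doublets. Faking a twofold difference would need a twofold bias, which seems unlikely with viable single-cell suspensions recovering for five days on the same surface in the same medium. Some cells just beginning to exit may also recover in 2i/LIF, but that fits a functional definition of retained naïve capacity.

I therefore expect colonies per cell plated to underestimate the true naïve fraction on both gels by about the same factor, so the soft-to-stiff ratio should approximate the true ratio. The cells kept in 2i/LIF give a rough calibration. For illustration, if they clone at 40%, and soft and stiff give 20% and 10%, the estimated naïve fractions are 50% and 25%. The twofold ratio is more secure than either absolute figure because the shared efficiency cancels.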